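Showing that a detector finds one version of a molecule does not show that it finds the others.

Fly geneticists locate egg precursors with an antibody against a protein called Vasa. When two species are crossed, the youngest of these cells may produce detectable Vasa only from the parent whose version the antibody cannot bind. Living cells get recorded as lost.

Virologists see a similar pattern, so far unexplained. Antibodies that readily stain a piece cut from HIV's envelope protein can miss what is probably the intact protein containing that piece. Cutting then seems more complete than it is.

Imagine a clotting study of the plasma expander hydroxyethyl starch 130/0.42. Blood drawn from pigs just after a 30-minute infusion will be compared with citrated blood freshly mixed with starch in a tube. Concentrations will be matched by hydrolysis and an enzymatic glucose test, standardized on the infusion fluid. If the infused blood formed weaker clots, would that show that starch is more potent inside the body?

The matching assumes that the test sees both versions equally well. But the enzyme, as choosy as those antibodies, counts only glucose units without hydroxyethyl attachments. Starch that has circulated has proportionally fewer, probably because the body disposes of lightly modified material first. At equal readings, the infused blood holds more starch, so a larger amount could pass for greater potency.

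What no analogy would tell you is how early this happens. In pigs, most of the change is in place when the half-hour drip stops. A test for total glucose reads about 15–30% above the enzymatic one from that point through four hours. The investigators should measure both sets of samples with o-toluidine, a reagent that responds to modified and plain units, and match concentrations on those results, even for the very first draw.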